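Why would a membrane protein appear soluble? In leaf cells incubated without light, one destined for the chloroplast's inner sacs can get stuck in the liquid around them, probably for want of a proton gradient. Expression succeeds while delivery fails, as it can wherever cells move cargo between compartments.

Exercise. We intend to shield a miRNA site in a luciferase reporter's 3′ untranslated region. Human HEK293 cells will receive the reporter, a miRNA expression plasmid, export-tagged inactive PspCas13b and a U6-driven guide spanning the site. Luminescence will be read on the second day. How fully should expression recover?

Solution. The shield must assemble beyond a boundary, and a piece that fails to cross will make it seem weak. Here the guide is stuck as the leaf protein is, because U6 transcripts of this kind stay mainly nuclear while the miRNA acts in the cytoplasm. Recovery may be partial or absent, and the site could be wrongly dismissed as unimportant.

No change of incubation is called for here. Express the same guide from a U1 cassette, so that it is capped and exported and protects better. Use the human promoter and a +1 adenosine, substitute spacer and repeat for the entire snRNA, Sm site and stem-loop 4 included, and preserve the native downstream region and 3′ box.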